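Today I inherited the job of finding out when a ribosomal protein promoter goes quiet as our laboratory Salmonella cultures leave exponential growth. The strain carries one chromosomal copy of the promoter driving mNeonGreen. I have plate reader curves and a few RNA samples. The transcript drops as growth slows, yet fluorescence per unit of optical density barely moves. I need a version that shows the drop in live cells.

Old protein is hiding the decline, so I need an ssrA degradation tag. AAV tempts me as the middle option, but its reputation comes largely from GFP on plasmids. At one copy it could erase my signal, even with this strong promoter. I'll start with ASV. Although nominally slow, it should give a half-life near an hour because mNeonGreen is unusually sensitive to tagging. Results vary between labs, so I'll check brightness against nonfluorescent cells, then arrest translation and measure decay against the untagged strain.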